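A cell biologist would naturally assume that if a lipid-binding mutant can't reach its membrane, lipids must be what take the protein there. But the usual double mutant of the scaffold TKS5 also loses a protein partner. Remove lipid binding alone, and most recruitment to endosomes survives.

A pharmacologist can be caught the same way. Mutate the surface through which the kinase BRAF pairs up, and a lost drug response seems to prove that pairing matters. Yet some drugs also bind that mutant more weakly. Both researchers have made one change and counted only one of its consequences.

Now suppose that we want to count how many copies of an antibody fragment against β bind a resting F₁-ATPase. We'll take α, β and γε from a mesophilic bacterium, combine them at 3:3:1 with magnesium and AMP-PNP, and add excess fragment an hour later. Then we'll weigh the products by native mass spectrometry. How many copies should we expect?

Notice that we've also brought in something designed to stop a single process, and whatever else relies on that site may suffer. AMP-PNP is our version of the mutation. We intend to lose hydrolysis, and we're taking for granted that the ring still forms. You'd like to answer three, one per β. But we might find only two, and invent a hidden epitope to explain a subunit that's simply absent.

Why two? You couldn't deduce that from the analogies. It's a known property of one bacterial F₁ that AMP-PNP gives at most α₂β₂γε, while ADP and ATPγS give the full ring. So these ligands aren't interchangeable, probably because the third αβ pair is especially sensitive to what occupies the site.

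Laboratories don't all agree, so check before adding any antibody. Assemble with each of those three and with ATP, at 2 mM nucleotide and 2 mM MgCl₂, keeping both in the measurement buffer. Then count fragments only in a condition that gives the complete complex, near 378 kDa.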